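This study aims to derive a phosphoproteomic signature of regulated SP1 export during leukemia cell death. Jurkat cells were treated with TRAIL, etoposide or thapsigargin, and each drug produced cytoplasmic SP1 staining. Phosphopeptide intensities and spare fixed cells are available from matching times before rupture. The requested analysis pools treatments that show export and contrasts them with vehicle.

Pooling on SP1 staining alone could mix selective export with nonspecific release. We will first image SP1 and its paralog SP3 under every drug, using matched labeling. For each, we will compare the background-subtracted cytoplasmic share of total integrated intensity with variation among vehicle replicates. A drug will qualify only if SP1 shifts while SP3 stays nuclear, regardless of how the other drugs behave. Drugs moving both will be analyzed separately as not specific to SP1. If none qualifies, we will not report a signature of regulated SP1 export.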